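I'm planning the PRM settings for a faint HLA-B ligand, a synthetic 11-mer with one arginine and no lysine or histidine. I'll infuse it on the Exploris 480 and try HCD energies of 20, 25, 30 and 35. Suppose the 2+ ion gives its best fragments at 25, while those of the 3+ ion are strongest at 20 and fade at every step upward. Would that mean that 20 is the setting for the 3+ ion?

It would only mean that 20 was the best value I tried, and the peak could lie below it. Both ions have more charges than basic residues, and such precursors have lower optima as a group. The mid-teens are possible even when several good fragments are required. I can't get the answer by subtracting a fixed amount from the 2+ result, either. I'll sweep both ions from 4 to 42 in steps of 2, score the fifth most intense fragment among those at least three residues long, and give each ion its measured optimum.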